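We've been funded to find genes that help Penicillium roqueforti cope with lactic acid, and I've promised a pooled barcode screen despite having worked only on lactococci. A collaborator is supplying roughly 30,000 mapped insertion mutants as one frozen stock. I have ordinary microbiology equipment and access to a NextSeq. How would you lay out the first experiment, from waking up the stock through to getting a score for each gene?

Start with a small pilot, because getting a mold to grow evenly is the hard part. Ask your collaborator for the parent strain, barcode map, primer protocol and viable count, and confirm that the conidia are uninucleate. Using the parent, find a lactic acid concentration that slows growth by 30 to 50% at a fixed pH, around 3.5 to 4. Acidify agar after autoclaving.

I'd screen on plates and harvest new conidia, which mix well, whereas shaken mycelium can give nearly uncorrelated replicate scores. That benefit is uncertain in Penicillium, so check replicate agreement in the pilot. If acid blocks sporulation, try lawns on cellophane over agar.

Thaw the library once. If it needs expanding, spread at least 30 million viable conidia across 20 or more large potato dextrose plates and grow for about a week at 25 °C. Harvest in 0.05% Tween 80, filter through Miracloth and freeze single-use glycerol aliquots. Handle spores in a biosafety cabinet, away from your lactococci.

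Run four replicates each of plain medium, lactic acid and medium matched for pH with HCl. Spread 30 million conidia per replicate over several large plates, saving three time-zero samples. Once new conidia mature, collect and mix each replicate's spores, freeze-dry and grind them, and check the agar's final pH.

Amplify barcodes from about 1 µg DNA per sample for 20 to 25 cycles, and collect 10 million reads each, with PhiX for diversity. Calculate each barcode's normalized log2 change from time zero, then take a weighted average per gene, as the FEBA pipeline does. Your best hits will have several insertions depleted in lactic acid relative to both time zero and the pH control, which filters out general sporulation defects.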